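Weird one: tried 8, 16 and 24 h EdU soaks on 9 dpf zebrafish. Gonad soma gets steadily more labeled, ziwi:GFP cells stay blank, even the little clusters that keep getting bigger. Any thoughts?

My bet is that the germ cells are dividing but not incorporating enough EdU to see. At about 8 to 13 dpf, soaks can miss the zebrafish germline entirely while labeling the soma well. This varies between labs, so check it with the stain below. Growing clusters suggest cysts in active division, and the rising somatic signal shows only that EdU reaches the gonad and the click works. Poor nucleoside uptake, weak thymidine salvage or a large internal thymidine pool could each explain it, though the cause is unsettled. I wouldn't soak any longer.

Here are the possibilities, likeliest first:

1. The germ cells use EdU poorly. If you need S phase labeling, try BrdU on siblings, starting at 10 mM for 4 to 24 hours, with 2 N HCl for about 30 minutes before antibody detection. It also depends on salvage, so it may fail too. Injecting EdU is worth a small trial if limited exposure is the problem.
2. You're losing the labeled cells from the count. Copper in the click reaction damages GFP fluorescence, and dividing cyst cells may be dimmer to begin with. Stain with anti-GFP or anti-Vasa after the click, then inspect single confocal slices with DAPI, turning up the EdU channel against a no-EdU control.
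3. The clusters are growing outside your window, or without division. Cysts divide synchronously, and germ cells can also enlarge or gather together. Count nuclei per cluster and per gonad from 9 to 14 dpf to see when numbers rise, though moving the pulse there may still give blanks.
4. EdU is stalling them. This is less likely, since stalled cells usually retain some label, but lower germ cell counts than in untreated siblings would call for a lower dose.

The quickest discriminator is to stain untreated 9 to 10 dpf fish for Vasa plus phospho-histone H3 or PCNA, which need no uptake. Positive germ cells would point strongly to a labeling problem. For phospho-histone H3, use tyramide amplification with a no-primary control, and count nucleus-wide signal as well as mitotic figures. Positives should then be plentiful, but look through ten or so gonads, because synchronous cysts can make them patchy.

Those markers plus cell counts will give you a sound proliferation readout, provided you match stages and treat the percentages as a relative index. Just don't call the blank cells quiescent.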